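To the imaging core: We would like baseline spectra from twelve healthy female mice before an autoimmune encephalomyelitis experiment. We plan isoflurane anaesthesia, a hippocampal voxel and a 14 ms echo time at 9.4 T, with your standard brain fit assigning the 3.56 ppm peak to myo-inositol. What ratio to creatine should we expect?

Thanks for the details. Naming a compound from its position can mislead, because an overlapping neighbour is added to its account. In capillary electrophoresis, for instance, lipid nanoparticles can travel with free plasmid and exaggerate its amount. The equivalent trouble for us is in lumbar cord grey matter, where glycine appears to dominate this peak and a rise can be mistaken for gliosis.

For that to happen, the neighbour must be plentiful. Your voxel is in hippocampus, where glycine is about a quarter of its cord level relative to creatine, and myo-inositol remains the default assignment. Expect myo-inositol/creatine of roughly 0.45. We will run the standard brain fit, so please book your twelve slots.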